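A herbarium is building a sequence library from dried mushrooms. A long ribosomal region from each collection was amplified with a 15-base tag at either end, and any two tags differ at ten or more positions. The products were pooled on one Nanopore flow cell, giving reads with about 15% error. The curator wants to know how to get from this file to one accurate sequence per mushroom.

Assign a read only when both tags match within two edits, setting primer tolerance separately. The reason lies in how reads arise.

Tags d edits apart remain distinguishable after k errors if 2k + 1 ≤ d, so d = 10 suggests k = 4. But each tag acquires about 15 × 0.15 ≈ 2 errors, and some acquire five or more. Indels can also make d smaller than the mismatch count, and searches can match flanking DNA. Four edits therefore admits other mushrooms' reads.

Random errors tend to cancel in a consensus, whereas foreign reads repeat the same differences. Average error can rise roughly tenfold.

It follows that depth must come from more sequencing. Plan for at least 100 reads per mushroom after quality and length filtering. Below 30, try three edits, then resequence. Cluster reads to detect mixtures before building and polishing each consensus.

These cutoffs rest on limited evidence. Stay below any tolerance where unused tag pairs suddenly gain reads, and compare consensuses from random subsamples with independent references to see where accuracy levels off.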